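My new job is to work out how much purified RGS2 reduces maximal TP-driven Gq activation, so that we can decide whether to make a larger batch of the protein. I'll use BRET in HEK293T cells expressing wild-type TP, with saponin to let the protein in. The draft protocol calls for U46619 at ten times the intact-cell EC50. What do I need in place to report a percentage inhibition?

A rushed percentage could describe inhibition of a partial response while claiming to describe the maximum. In G protein assays, TP loses around 30-fold in agonist potency after permeabilization. Since labs don't all see the same thing, I'll measure what happens here.

First I need a dependable signal, and I expect a much smaller one than in intact cells. I'll titrate GTP around 1 µM, subtract the GTP-only response, and confirm permeabilization with apyrase in separate wells without added GTP. Agonist should give a response beyond GTP alone and none with apyrase. None of that will restore potency.

Next comes the dose, which matters most. Without RGS2, I'll give intact and permeabilized cells the draft concentration and then a saturating one, matching buffer, albumin and reader. The first response divided by the second should be about 0.9 or more in intact cells, and further agonist should move neither sample.

If both reach that mark, the protocol stays. Flat traces send me to the raw baselines. If permeabilized cells respond but fall short, I'll fit a curve from 0.3 to 1,000 times the intact-cell EC50 and test RGS2 at its plateau.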